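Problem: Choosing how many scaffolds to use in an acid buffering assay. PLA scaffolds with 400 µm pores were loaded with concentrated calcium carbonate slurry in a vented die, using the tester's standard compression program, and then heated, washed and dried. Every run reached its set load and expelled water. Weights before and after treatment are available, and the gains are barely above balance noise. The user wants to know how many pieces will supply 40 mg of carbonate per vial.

Remake the scaffolds with the crosshead moving at 100–200 mm/min right up to the set load before calculating any dose. Standard compression programs often run at 1–5 mm/min, which leaves scant coating, so check the log. Adding more poorly coated pieces would mostly add PLA to the vial.

Neither expelled water nor a correct load proves that the pores filled. During a long stroke, the slurry probably loses so much water that it stops flowing, even into openings far wider than its grains.

Keep the force below yield, and correct overshoot on a spare by triggering the stop earlier. Leave the slurry and heating unchanged. After sonicating for 30 minutes in water and drying fully, take each piece's mass gain as its carbonate content. Roughly 6–8% of final mass is a reasonable expectation. Divide 40 mg by the mean gain in milligrams to obtain the number per vial.

Support for the speed effect is preliminary and may not extend to dilute slurries or sealed dies. Compare weights and cut faces from both batches before starting the assay.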